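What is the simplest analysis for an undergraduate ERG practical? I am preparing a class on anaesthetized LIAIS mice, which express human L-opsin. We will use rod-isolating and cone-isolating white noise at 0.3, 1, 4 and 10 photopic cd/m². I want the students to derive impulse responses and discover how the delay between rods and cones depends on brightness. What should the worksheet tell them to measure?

Most people would have them subtract the cone peak time from the rod peak time. At your upper two levels, though, the "rod" trace can be an inverted cone lookalike, making that delay misleading. Rod–cone interactions could be flipping the signal, or the cones could be incompletely silenced.

Labs don't all see the same thing, so rehearse with a few mice. Run both stimuli twice at 0.3 and 10 cd/m², matching their mean luminance and colour. Cross-correlate with each target pigment's excitation, retain the sign, and overlay steady-light recordings analysed the same way.

If the trace flips, find the changeover using your middle levels. It's then worth trying a "Which way up?" question before any peak measurements. Students would compare each trace with the dimmest rod response and that level's cone response times −1, using signed r, since r² erases the distinction. Have them check that each impulse response repeats above noise, and write "undetectable" for those lost in it.

I'd have them sketch repeatable inversions separately and calculate delays only from normally shaped rod traces.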